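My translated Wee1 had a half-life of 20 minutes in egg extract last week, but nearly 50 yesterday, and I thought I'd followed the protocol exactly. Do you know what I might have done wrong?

You may have done nothing wrong. My best bet is the extract, since a twofold difference between preps is common, and even aliquots of one batch vary with handling. These are the things I'd check, likeliest first:

- The extract may have been weaker or in a different cell cycle state. Wee1 destruction depends on phosphorylation, so it is sensitive to kinase activity. Use one batch for all comparisons, thaw each aliquot once just before use, and add fresh energy mix. Check the state by sperm nuclear morphology or H1 kinase activity.
- The reaction may have been cooler or more dilute. Use a water bath at 22 to 23°C rather than the bench, and keep the translation to a tenth of the volume or less. Mix gently but thoroughly, because extract is viscous.
- If you add sperm nuclei, their number and condition matter, as Wee1 turnover in interphase extract depends on nuclei and is blocked by stalled replication. Recount the stock and check that they form round nuclei.
- Continued translation could be replacing the labelled protein, since free label and mRNA carry over. Make sure cycloheximide goes in at 100 µg/ml.
- The measurement could be off. Unsubtracted background flattens the curve, and a poor time zero distorts it. Wee1 also shifts upwards when phosphorylated, so include all its forms in the box.

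Start by requantifying both gels the same way, which costs nothing. If the gap remains, test the old and new translations in both extracts side by side, if you have any left, sampling at 0, 10, 20, 40, 60 and 90 minutes. Slow decay that follows the extract or the translation tells you which to replace. If all four are fast, it was probably handling on the day, and if all are slow, try fresh energy mix and then a new extract.

If it follows the translation and an upper band lingers in mitotic extract, reticulocyte kinases may have given the protein a head start towards a protected, hyperphosphorylated form. That may not apply to Wee1, so compare untreated translation with a portion treated with alkaline phosphatase beads, removing the beads before the assay.

Once you find a good batch, save some aliquots as a reference for future runs, and stick to one lysate lot.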